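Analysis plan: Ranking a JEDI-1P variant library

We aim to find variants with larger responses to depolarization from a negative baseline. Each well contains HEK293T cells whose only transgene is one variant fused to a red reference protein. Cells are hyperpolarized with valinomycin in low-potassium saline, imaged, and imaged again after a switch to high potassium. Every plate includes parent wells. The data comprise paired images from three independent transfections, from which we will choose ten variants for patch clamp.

We will rank variants by their response relative to the parent. Such rankings become biased when Kir2.1 expression sets the baseline, because that protein suppresses ASAP-type variants unequally, independently of its current. Here an ionophore sets the baseline and no channel is introduced, so ordinary normalization is appropriate.

After background subtraction, we will calculate (F in low potassium − F in high potassium)/(F in low potassium) for each well. We will divide by the plate's parent mean, average across transfections, and patch the top ten.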